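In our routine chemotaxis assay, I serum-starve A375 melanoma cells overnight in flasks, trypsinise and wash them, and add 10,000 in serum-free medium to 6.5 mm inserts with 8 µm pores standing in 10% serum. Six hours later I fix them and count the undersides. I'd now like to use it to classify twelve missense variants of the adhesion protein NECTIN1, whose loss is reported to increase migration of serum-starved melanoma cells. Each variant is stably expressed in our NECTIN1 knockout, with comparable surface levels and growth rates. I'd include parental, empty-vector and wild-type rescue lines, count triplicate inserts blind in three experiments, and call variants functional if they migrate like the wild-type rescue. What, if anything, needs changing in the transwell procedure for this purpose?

Comparable surface levels deal with trafficking differences, and similar growth rates over a six-hour assay make proliferation an unlikely confounder. Your controls and blinding are also suitable, provided the assay gives NECTIN1 a chance to act.

That depends on how it works. NECTIN1 binds nectins on neighbouring cells and helps organise adherens junctions, so I would expect its restraint of migration to depend largely on cell contact. Any junctions formed during starvation in the flask are broken by trypsinisation. You then spread 10,000 cells over about 33 mm², or 300 cells per mm². Allowing 200 to 500 µm² per cell, they cover only 6 to 15% of the membrane. Many will reach a pore without touching another cell.

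The assay would therefore mainly measure chemotaxis of isolated cells, in which an adhesion-dead variant could migrate just like wild type. Your empty-vector and rescue lines would reveal a complete lack of separation, but only by showing that the screen had failed. Even a modest separation could reflect a contact-independent activity, leaving adhesion-defective variants wrongly called functional.

Gentler detachment would spare surface protein but would not supply neighbours, and simply adding more cells would leave junction formation racing against migration. Starving the cells at high density on the insert addresses both problems, allowing surface protein to recover and contacts to form before the attractant arrives. Some cells may cross overnight, however, and serum diffusing upwards may weaken a starvation-dependent effect during the assay, so the size of the difference still needs establishing.

I would change the seeding and move the starvation onto the insert. Plate equal numbers to give a nearly confluent layer, probably around 60,000 to 100,000 cells, let them attach, wash, and starve overnight with serum-free medium in both chambers. Then transfer the undisturbed inserts to 10% serum for six hours. Fix a companion insert for each line at transfer so that you can subtract overnight crossing. Before running the twelve variants, confirm in this format that empty-vector cells migrate clearly more than both parental and wild-type rescue cells.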